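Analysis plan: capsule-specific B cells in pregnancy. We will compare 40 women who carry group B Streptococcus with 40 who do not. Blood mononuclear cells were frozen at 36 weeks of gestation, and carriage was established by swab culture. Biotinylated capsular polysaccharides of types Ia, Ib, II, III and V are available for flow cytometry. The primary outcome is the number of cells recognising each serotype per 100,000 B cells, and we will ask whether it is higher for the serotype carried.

All primary counts will come from Siglec-blocked samples. The capsules' α2,3-linked sialic acid appears to bind Siglecs on some B cells. Dump channels, streptavidin decoys and dual labelling all admit these cells, because they are true B cells binding the polysaccharide itself. Counting them would inflate frequencies, while simply discarding them could lose specific cells.

1. Four fluorochromes give n(n−1)/2 = 6 pairs. Each serotype will receive one, and the sixth will stay empty.
2. We will assemble each colour separately, adding streptavidin gradually to a 4:1 polysaccharide-to-streptavidin molar ratio. Probes will be quenched with 28 µM biotin and cleared at 2,500 × g for five minutes.
3. Cells will receive viability dye and Fc block in PBS for 20 minutes on ice, then a wash in PBS with 0.5% BSA and 2 mM EDTA. Surface staining will follow for 20 minutes on ice, with another wash.
4. **We will add unlabelled anti-Siglec-9 at 10 µg/mL.** As timing is not established, we will start with 15–20 minutes on ice without washing.
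5. After reserving a no-multimer control, we will stain with multimers, titrated around 2.5 µg/mL, for 30 minutes on ice and wash.
6. **We will count only B cells positive for their assigned pair and negative for both other colours.** Cross-reactive cells, which may be genuine, will be reported separately.

Evidence for the block is limited and supports no correction factor. We will therefore run split samples with and without it, checking that cross-reactive cells decline while single-serotype populations persist.

Pre-incubation with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes, should reduce only the matching population. A different serotype will control for competition at Siglecs. Antiserum-coated beads must bind only their matching probe. The empty pair will set our detection limit, with a target of about one per 100,000 B cells.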